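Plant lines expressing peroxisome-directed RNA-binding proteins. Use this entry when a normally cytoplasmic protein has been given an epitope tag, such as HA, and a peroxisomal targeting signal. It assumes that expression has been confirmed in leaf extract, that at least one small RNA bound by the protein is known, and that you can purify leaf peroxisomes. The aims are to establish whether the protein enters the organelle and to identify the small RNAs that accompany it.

1. Make delivery of the known RNA your test of import. It should reach peroxisomes only when the signal is present, across biological replicates. Protein enrichment is unreliable here, because an HA fusion that delivers well can be abundant in extract and barely visible in the organelles, even with its own antibody.
2. Build lines that differ only in an exposed signal at the extreme C-terminus, so that delivery can be attributed to targeting. Add an untagged version if you have a suitable antibody. Otherwise keep the tag minimal, as larger tags may worsen the loss.
3. Process the lines together, starting from about 20 grams of fresh leaves per sample. Never freeze the leaves, since freezing damages organelles. Take RNA and protein from each preparation so that the results correspond.
4. Confirm that both total extracts contain the RNA and that recovery of a marker, such as hydroxypyruvate reductase, is comparable. Otherwise an empty control lane could reflect missing RNA or a poor preparation.
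5. Blot the fusion separately, with more peroxisomal protein than you use for the marker, since a load that suits the marker may show nothing. Set the amount with a loading series and report the difference.
6. Retain any line that delivers cargo, regardless of band strength. When both cargo and fusion are undetectable, record import as unproven and consider a buried C-terminus.
7. Compare the delivered RNAs with those immunoprecipitated with the untargeted, identically tagged protein. Peroxisomes may hold additional species, probably because they collect and enclose cargo over time.
8. Look for other RNA-binding proteins by immunoblot or mass spectrometry, because they could be the true carriers.

The evidence for the weak bands is limited and their cause is unknown, so test every fusion. The procedure is established only for small RNAs, needs cargo that survives inside, and measures neither affinity nor the fraction imported.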